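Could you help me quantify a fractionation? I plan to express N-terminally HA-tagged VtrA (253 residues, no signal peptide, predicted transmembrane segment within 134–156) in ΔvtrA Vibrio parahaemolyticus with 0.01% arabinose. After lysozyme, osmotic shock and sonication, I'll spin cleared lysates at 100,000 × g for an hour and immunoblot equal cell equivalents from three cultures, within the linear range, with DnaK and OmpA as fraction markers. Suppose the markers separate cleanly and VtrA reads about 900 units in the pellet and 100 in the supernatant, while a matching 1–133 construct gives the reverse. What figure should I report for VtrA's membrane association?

Let's start with the arithmetic. We loaded equal cell equivalents and stayed in the linear range, so the signals add directly: 900 divided by 900 plus 100 puts 90% in the pellet.

Now we ask whether pelleting means membrane association. Overexpressed protein can aggregate and sediment too, but we cleared the lysate first, which removes unbroken cells and most inclusion bodies, and our induction is modest. The 1–133 construct also stays soluble, so neither the tag nor the N-terminal domain is driving sedimentation. Aggregates would have to make up much of the pellet to change our reading, and nothing here suggests that when we have a predicted transmembrane segment to explain it.

Could we be counting soluble protein trapped in vesicles or intact cells? That would carry DnaK and the short construct into the pellet as well. With clean markers and only 10% of that construct pelleting, carryover is small, and we needn't subtract it.

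So we report that about 90% of HA-VtrA recovered from cleared lysate is in the membrane fraction, versus about 10% for residues 1–133, giving the mean and spread across the three cultures. That figure describes total membranes, since this spin collects inner and outer membranes together.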